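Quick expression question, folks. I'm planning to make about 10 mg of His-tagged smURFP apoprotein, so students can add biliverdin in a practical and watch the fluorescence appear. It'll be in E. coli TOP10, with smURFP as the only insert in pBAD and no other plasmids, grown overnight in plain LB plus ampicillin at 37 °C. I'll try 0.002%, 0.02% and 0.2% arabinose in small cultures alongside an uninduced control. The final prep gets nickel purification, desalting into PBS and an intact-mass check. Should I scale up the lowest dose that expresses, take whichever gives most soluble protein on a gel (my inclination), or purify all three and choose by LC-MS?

The practical needs soluble smURFP with an empty pocket and a cysteine available to attach biliverdin. The arabinose dose would matter beyond yield if it changed how much protein met that description, and the obvious worry is chromophore loading inside the cell. But making biliverdin from heme takes a heme oxygenase, which is why one is normally coexpressed to obtain fluorescent smURFP in bacteria. Your construct supplies none, TOP10 is a K-12 derivative with no appreciable biliverdin production, and plain LB is not a meaningful source. You should get apoprotein at all three doses, so there is no occupancy difference for LC-MS to find.

Strong induction overnight at 37 °C could send some protein into inclusion bodies, but comparing soluble fractions already accounts for that. If 0.2% mostly produces aggregate, a lower dose will win on the gel. TOP10 also cannot catabolize arabinose, so inducer consumption should not upset the overnight comparison. Choosing the lowest dose that expresses would make sense for a toxic protein, but there is little reason to expect toxicity here, and you could end up growing much more culture for the same 10 mg. The uninduced control will help you identify the right band.

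A gel cannot reveal slight clipping or an adduct on the attachment cysteine. Those are modest risks, with nothing in your setup to suggest that they would decide between doses, and the intact mass of the final prep should expose either if it is substantial. Three purifications would add work with little prospect of changing your choice, especially as students can see fluorescence develop without every binding site reacting.

Go with your inclination. Scale up the dose that gives the most soluble smURFP per volume of culture, then purify, desalt and check the mass as planned.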